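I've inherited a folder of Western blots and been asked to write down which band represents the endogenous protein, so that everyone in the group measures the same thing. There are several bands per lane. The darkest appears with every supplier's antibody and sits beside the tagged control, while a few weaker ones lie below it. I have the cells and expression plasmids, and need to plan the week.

I should test every plausible band against verified depletion before naming one. The suppliers may have used overlapping immunogens and so share an off-target, and the tag may drag my control upward more than its weight explains. Both clues could point to an impostor while the real protein sits faintly below.

So I'll compare immunogens, add an antibody to an unrelated region, and use them all on equally loaded parental and depleted lysates, with untagged protein alongside. I'll choose the band that weakens across antibodies and travels with the untagged reference. If none does, the identity stays open.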